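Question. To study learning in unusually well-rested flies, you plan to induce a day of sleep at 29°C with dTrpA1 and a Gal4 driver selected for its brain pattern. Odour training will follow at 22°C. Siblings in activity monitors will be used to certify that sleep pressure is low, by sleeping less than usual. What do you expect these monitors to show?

Model answer. The certificate relies on an incompletely surveyed tool being exclusive. Such tools often engage additional targets, which can dominate one part of a response. Certain sensors for the signalling protein Gs, for example, also register its relatives, especially early on.

The monitors may show less sleep, but labelled ventral nerve cord neurons could be responsible, and the flies would be wrongly certified as rested. For one driver, the brain induces sleep while the later reduction probably requires the cord.

I would therefore test this driver with and without tsh-Gal80, with parental controls, confirming that cord labelling vanishes and brain labelling remains. I would analyse induction and recovery separately. If induction is comparable but the reduction disappears, it cannot certify low sleep pressure.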